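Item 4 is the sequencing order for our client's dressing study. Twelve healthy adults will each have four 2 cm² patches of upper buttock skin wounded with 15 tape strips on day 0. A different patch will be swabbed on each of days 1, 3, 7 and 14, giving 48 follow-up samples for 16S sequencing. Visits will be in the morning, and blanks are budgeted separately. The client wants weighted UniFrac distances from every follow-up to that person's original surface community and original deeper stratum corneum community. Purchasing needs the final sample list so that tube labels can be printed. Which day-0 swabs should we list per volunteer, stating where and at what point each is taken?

Every distance will depend on a day-0 reference, so a poor reference would distort all four time points together. The surface reference is straightforward, since it needs only unstripped skin. The tempting deeper reference is a swab of each wound immediately after strip 15, which matches the follow-up location exactly.

However, fifteen strips were chosen to make a wound, and that need not be a good sampling depth. Bacterial numbers fall steeply through the stratum corneum, and 2 cm² of buttock offers little material to begin with. A swab after the last strip risks containing mostly reagent DNA and stray surface cells, though labs report mixed results on how much bacterial DNA remains at that depth. Blanks could reveal this but could not recover the missing community, and four such swabs would share the weakness. Five strips should remove the loose surface material while leaving more bacteria. Ten gives a deeper reference with less certain yield, which is worth collecting because the depth removed varies between people.

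Swabbing the study patches partway through stripping would preserve location, but moisture and rubbing would change tape adhesion and remove organisms that might seed recovery. Separate neighbouring patches avoid this, and using one per depth prevents an earlier swab from depleting a later one. The cost is some spatial variation, which is acceptable within one body site when the client wants a reference for each person. Morning visits already limit time-of-day differences, and each wound is swabbed only once.

List three day-0 swabs per volunteer, from separate 2 cm² patches beside the four wounds, before dressing: unstripped skin, immediately after 5 strips, and immediately after 10 strips. Designate the 5-strip swab as the primary deeper reference. List none after strip 15, where inadequate biomass is a likely though unproven risk. Print 36 baseline labels, making 84 with follow-ups, excluding blanks.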